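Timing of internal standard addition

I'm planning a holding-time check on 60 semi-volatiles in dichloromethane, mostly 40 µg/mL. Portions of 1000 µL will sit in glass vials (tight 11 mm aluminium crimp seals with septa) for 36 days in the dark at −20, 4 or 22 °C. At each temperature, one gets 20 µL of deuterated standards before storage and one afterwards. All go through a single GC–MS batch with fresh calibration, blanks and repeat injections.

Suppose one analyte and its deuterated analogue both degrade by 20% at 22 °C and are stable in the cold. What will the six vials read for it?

I start from what internal standard quantitation assumes. It normally deals with extracts spiked just before injection, so the standard is intact and its amount is known. That holds for the vials spiked after storage. In those spiked beforehand, the standard ages with the analyte, and if both fall to 80%, their ratio is unchanged. I am assuming this analyte is quantified against its own deuterated analogue and that the later spike comes from sound stock.

The comparison also relies on the solvent staying put, so I wonder about dichloromethane escaping over 36 days. Tight, unpierced crimp seals should keep losses small. More decisively, each whole 1000 µL portion receives a fixed amount of standard, so losing solvent alone does not change the analyte-to-standard ratio, whenever the spike goes in. It would matter if I withdrew a fresh measured aliquot after storage and spiked that, so I would spike directly into the stored vials. The 20 µL addition is common to all six and creates no difference either.

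For a starting concentration of 40 µg/mL, I therefore expect both vials at −20 °C and both at 4 °C to read about 40 µg/mL. At 22 °C, the vial spiked before storage will also read about 40 µg/mL, while the one spiked afterwards will read about 32 µg/mL, revealing the true loss. In the warm vial spiked beforehand, both raw peak areas should be roughly 20% low despite the normal calculated result.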